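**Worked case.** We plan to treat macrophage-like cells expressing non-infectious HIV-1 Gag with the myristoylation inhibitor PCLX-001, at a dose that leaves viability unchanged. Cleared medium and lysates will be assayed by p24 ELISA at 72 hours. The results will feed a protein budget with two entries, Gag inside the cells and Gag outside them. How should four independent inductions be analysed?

Leakage from dying cells is the usual worry, but this dose preserves viability.

A subtler feature is that one reading combines different forms of a substance. That inflates the answer whenever the combined figure is assigned to a single form. With this drug, supernatant p24 can roughly triple as particles vanish, apparently because soluble Gag is released, so it misleads anyone measuring budding.

That shift may well happen here. But the budget asks only where the Gag is, and a molecule in the medium belongs in the same entry whether it is free or packaged. The total is the quantity wanted.

Use the ELISA as planned. Multiply each concentration by its dilution factor and sample volume, then divide the amount in the medium by the amount in medium plus lysate. Compare this fraction between drug and vehicle, paired by induction, and report the mean difference with its confidence interval.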